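A Syrian hamster with a full food hoard can sit through weeks of cold and short days without hibernating. Shortage is a strong trigger in this species, and carefully supervised rationing after cold acclimation brings torpor forward by about two months. A brief study of well-fed animals misses the ability altogether.

Cultured pigment cells can be equally unrevealing. An extract that amplifies the hormone αMSH leaves their pigmentation genes unchanged, because the skin cells that normally supply the hormone are absent. A trace of αMSH uncovers the activity. In both cases, the experimenter has withheld the circumstance that calls for the response.

**Worked case**

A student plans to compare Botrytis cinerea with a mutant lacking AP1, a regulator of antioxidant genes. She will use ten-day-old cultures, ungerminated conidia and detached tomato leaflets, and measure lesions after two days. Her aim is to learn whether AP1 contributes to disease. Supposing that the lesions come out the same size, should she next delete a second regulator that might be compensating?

She would be explaining a negative obtained under just one set of conditions, when a function that answers a challenge stays invisible until sufficiently challenged. Her leaflets may be the well-stocked cage, with host oxidants as the scarce stimulus. Whether tomato really produces a weaker burst is untested, but she could spend months pursuing redundancy to explain an insensitive assay.

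She should change hosts first. Detached tomato largely masks detoxification defects, and AP1 loss does reduce virulence on attached bean and Nicotiana benthamiana, though not on Arabidopsis. Because that pattern cannot be deduced, she should inoculate all four together at 100,000 conidia/mL, in three runs, and fit a strain × host interaction. She should then compare normal and burst-impaired Arabidopsis, including an ap1 sod1 mutant, which has a clear defect there. Rescue implicates host oxidants only where it exceeds the parent's own proportional gain.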